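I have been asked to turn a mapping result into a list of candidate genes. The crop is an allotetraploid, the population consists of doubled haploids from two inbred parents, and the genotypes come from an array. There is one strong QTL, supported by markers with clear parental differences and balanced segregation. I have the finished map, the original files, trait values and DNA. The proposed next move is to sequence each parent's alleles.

That proposal assumes each parent has something to sequence. Do I know that? One subgenome's segment can be overwritten by its counterpart from the other, and a probe may then treat the surviving homoeologue as an allele. I would see exactly these balanced markers. The probes that could warn me would be about half missing, so they would never have reached the map.

My priority is therefore the original files. I will order every marker physically and seek a stretch that drops out in one parent and always in the same half of the offspring. A couple of successful calls inside would not dissuade me. I will code the stretch as present or absent and compare trait values.

Next I want positive evidence, since a blank PCR could mean anything. Primers conserved in both homoeologues, flanking diagnostic bases, should amplify both parents. Paired Sanger peaks will indicate two copies, and peaks from just one subgenome will suggest the other is gone.

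To learn what kind of loss it is, I will map long reads at around tenfold coverage to a contiguous assembly, the intact parent's if possible, leaving out secondary alignments. Local depth over chromosome average should approach zero in the missing segment. Its homoeologue should be near two for replacement or one for deletion alone.

For the boundaries, I will cut subgenome-switching reads into 15-mers and follow only those unique to one subgenome. Both junctions need PCR and sequencing, and one can become our routine assay after I check it on known heterozygotes.

Then I can list everything lost, duplicated or interrupted, searching the DNA directly because annotations overlook homoeologues. Sequence and expression comparisons must be per copy, as the total could go up despite a loss. Only functional work will single out the cause.

This concern rests on slim evidence, with the probe behaviour inferred. If the neighbours and both depths look normal, I will compare alleles as proposed.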